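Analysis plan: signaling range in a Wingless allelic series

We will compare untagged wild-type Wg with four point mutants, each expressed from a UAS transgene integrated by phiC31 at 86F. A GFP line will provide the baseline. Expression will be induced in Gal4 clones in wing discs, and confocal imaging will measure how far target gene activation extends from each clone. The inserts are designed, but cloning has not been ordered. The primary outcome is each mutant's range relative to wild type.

We will build all six constructs in one attB UAS backbone with gypsy insulators bracketing the cassette. Standard pUASTattB carrying untagged Wg can be lethal before any driver is introduced, probably through basal hsp70 transcription, and additional injections, dilution or cooling may not restore the missing genotypes.

Some laboratories recover functional Wg lines without insulation, and its benefit rests on sparse evidence. Before imaging, we will therefore tabulate larvae, pupae, fertile adults and founders against GFP. Construct-specific larval or pupal death will trigger redesign, and only normal survival will justify further injections.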